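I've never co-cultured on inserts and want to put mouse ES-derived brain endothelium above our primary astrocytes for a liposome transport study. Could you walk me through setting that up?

I'd start with a non-contact co-culture, with endothelium on the insert and astrocytes on the well floor. Allow about a week after seeding, as these mouse cells tighten more slowly than human iPSC-derived ones, and early leakage inflates transport. Use 12-well polyester inserts with 1 µm pores, since 0.4 µm pores can hold back liposomes and 3 µm pores let cells migrate through.

- Three to five days ahead, seed astrocytes on poly-D-lysine at about 30,000 cells/cm².
- Coat inserts overnight with collagen IV (80 µg/mL) and fibronectin (20 µg/mL). Laminin-511 can give a much weaker barrier.
- Seed endothelium at your differentiation protocol's density, or start with 1,000,000 cells/cm².
- Once attached, move the inserts over the astrocytes, using endothelial medium on both sides, typically 0.5 mL above and 1.5 mL below. Change it daily, including 10 µM retinoic acid to tighten the junctions.
- Measure resistance (TEER) daily, subtract a coated blank and multiply by area. Dose at the plateau, around days 5 to 10, though your line and astrocytes may shift this. Aim for at least 300 Ω·cm², checking that Lucifer yellow permeability is around 1 × 10⁻⁶ cm/s or lower.
- Transfer inserts to fresh wells so astrocytes don't consume your signal, add liposomes on top and sample below over four hours.

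Include endothelium-only, free-label and 4 °C controls to assess astrocyte benefit, dye leakage and active transport. If the barrier stays weak beyond a week, try astrocytes on the membrane's underside, though they can trap liposomes.

Before committing cells, run your liposomes across a coated, empty insert, because the membrane alone may retain much of the dose.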